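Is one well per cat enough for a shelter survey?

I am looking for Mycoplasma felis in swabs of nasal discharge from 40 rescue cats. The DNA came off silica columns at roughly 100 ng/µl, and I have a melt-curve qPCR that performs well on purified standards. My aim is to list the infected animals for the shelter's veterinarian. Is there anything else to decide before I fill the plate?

Most people run one undiluted well to maximize target, but that also maximizes any inhibitors surviving the column. With sheep nasal swabs, this can hide most of the positives that a tenfold dilution would reveal. Cats may differ, so check by adding a 1:10 well for every animal and accepting a specific product in either. Inhibition shows as dilution-only positives, or as diluted wells lagging by clearly less than 3.3 cycles. If neither occurs, use undiluted DNA. Tell the veterinarian that nasal negatives cannot exclude carriage, because deeper sites may hold organisms these swabs miss.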